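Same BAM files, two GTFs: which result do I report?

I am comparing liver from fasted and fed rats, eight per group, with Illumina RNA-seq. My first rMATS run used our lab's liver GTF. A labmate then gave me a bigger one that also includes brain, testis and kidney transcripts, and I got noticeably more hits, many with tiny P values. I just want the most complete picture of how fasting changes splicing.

Accepted answer: Report the events whose two paths you can substantiate, whichever run found them. Every added brain or testis isoform can give rMATS a new template to test against your liver reads. Expect the extra hits to be a mixture of true changes and structures that liver does not contain. Tiny P values occur in both groups, so a harsher threshold cannot sort them out.

Make sure your liver GTF includes isoforms supported in fasted or fed animals. Line up the outputs by genomic coordinates, remembering that the paths may trade names, and tag the big-GTF-only hits.

Now look for each full path in liver long reads or other independent liver data. If you have none, add up STAR's SJ.out.tab counts across all sixteen rats, junction by junction. Suppose an exon has reads entering it but none joining it to the annotated downstream exon. That inclusion path fails, however large its total.

State failed hits over significant hits for both GTFs, and try several count minimums. This is a sensible but unproven screen, so run RT-PCR on your favourites.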